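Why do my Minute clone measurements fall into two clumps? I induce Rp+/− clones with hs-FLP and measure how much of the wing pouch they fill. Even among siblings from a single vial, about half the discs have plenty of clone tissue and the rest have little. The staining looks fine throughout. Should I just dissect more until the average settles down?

Your low clump is probably the males. Minute losers fill substantially less of the male pouch, sometimes with hardly any overlap between the sexes. More unsexed discs will only describe the mixture more precisely, and its mean will move with each sample's sex ratio.

Repeat the induction, separate males from females out of the same vial, and plot loser area over pouch area for each. Do confirm it, since the finding comes from a single lab. From then on, compare treatments within a sex, with matching controls in each heat shock.

Don't conclude that males kill losers faster. Take full-depth stacks and count the fraction of losers dying within about 8 µm of winners, scoring clone centres separately. Expect similar border death in both sexes, which suggests a growth difference, although the mechanism is unknown.

An X-linked hs-FLP is an unlikely culprit, because the gap remains with autosomal FLP and is absent from neutral clones. Those are the two controls to run if you doubt your induction.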